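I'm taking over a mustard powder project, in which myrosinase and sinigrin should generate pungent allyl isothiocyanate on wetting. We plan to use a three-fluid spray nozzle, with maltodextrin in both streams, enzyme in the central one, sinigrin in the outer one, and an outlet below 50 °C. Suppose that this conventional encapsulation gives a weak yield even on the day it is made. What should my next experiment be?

I have a large protein and a much smaller substrate together in a drop that dries unevenly. The rim sets early, the centre stays fluid, and the smaller molecule diffuses more readily. Wherever that holds, a centrally placed enzyme might consume some substrate in flight.

Sinigrin could therefore be reaching wet myrosinase, with the volatile product leaving in the exhaust. I might mistake that for enzyme damage and waste weeks on stabilisers. With garlic's alliinase and alliin, feeding the enzyme inside yields over a fifth less than feeding it outside, probably through such inward diffusion. For mustard it's only a suspicion, as myrosinase might act too slowly to matter, or suffer more at the surface.

I'll try sinigrin inside and myrosinase outside, alongside the original arrangement, using 3% maltodextrin and 2.5 mL/min for each feed. A matched blend of separately dried powders will be my benchmark. I'll also spike a dissolved portion of each batch with fresh myrosinase. A restored yield would send me back to enzyme activity. If the original stays low and the reversed batch does better, I'll keep the substrate inside.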